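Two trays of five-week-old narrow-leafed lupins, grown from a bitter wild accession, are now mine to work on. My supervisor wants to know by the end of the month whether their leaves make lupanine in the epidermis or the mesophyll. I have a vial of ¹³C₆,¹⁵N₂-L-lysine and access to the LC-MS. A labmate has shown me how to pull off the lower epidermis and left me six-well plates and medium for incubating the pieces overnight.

A quick run in those plates could wrongly rule out the epidermis. Lupin peels lose nearly all their alkaloids within about six hours in medium, so by morning I could mistake an emptied tissue for an inactive one. Saving the medium would not help if the lupanine had been metabolized.

I will instead place whole detached leaves with their petioles in 5 mM labeled lysine in water, with unlabeled lysine for controls. At 0, 6, 10, 18 and 24 hours, I will take four leaves, peel them on the spot and drop peels and remainders separately into liquid nitrogen. I must remember that the remainder includes upper epidermis.

After normalizing to mass and an internal standard, I will plot labeled lupanine and its percentage of total lupanine against time. If the peel pulls ahead on both without holding more labeled lysine, local synthesis is likely. Fast import could still fool me, and little is known about variation among accessions, so I will also measure lysine decarboxylase and copper amine oxidase transcripts in fresh fractions.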